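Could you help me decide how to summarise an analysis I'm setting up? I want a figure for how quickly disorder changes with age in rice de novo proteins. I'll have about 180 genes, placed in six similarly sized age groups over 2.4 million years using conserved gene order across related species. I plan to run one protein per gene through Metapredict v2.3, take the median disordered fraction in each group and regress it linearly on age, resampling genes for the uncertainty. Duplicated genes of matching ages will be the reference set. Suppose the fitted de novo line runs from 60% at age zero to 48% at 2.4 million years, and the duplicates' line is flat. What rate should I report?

Your line falls by 12 percentage points over 2.4 million years, so the arithmetic is simple, and what needs thought is what that slope measures.

Metapredict responds to amino acid composition and local sequence context. Could its errors create the trend? A constant bias on unfamiliar proteins would only shift the intercept. To explain your slope, the error would have to change by about 12 points between the youngest and oldest groups. The program sees neither age nor an alignment, so older genes gain nothing directly from having more relatives. Composition or length could still produce some age-dependent error, and the flat duplicate line only partly checks that because duplicates are different kinds of protein. Even so, an artefact of the whole size is less likely than a real difference in sequence properties. A second predictor and a look at length and GC content would help establish how much the exact figure depends on the method.

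We should also ask what you would see if no individual protein changed at all. You could get the same line if more disordered genes were preferentially lost, or if older cohorts were born with different compositions. This deserves weight because 2.4 million years allows, roughly, only a few substitutions per hundred residues, although indels and shifted stop codons can add larger changes. It leaves the slope across age groups intact, but you would need orthologue comparisons or ancestral reconstructions to attribute it to change within proteins.

I would report that median predicted disordered fraction declines by about 5 percentage points per million years of gene age, from a fitted 60% to 48% over 2.4 million years, with no detectable trend in age-matched duplicates. Give your bootstrap interval alongside it and describe it as a trend among surviving genes. Use “percentage points”, since “5%” could be read as a relative decline, which here is about 8.3% of the starting value per million years.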